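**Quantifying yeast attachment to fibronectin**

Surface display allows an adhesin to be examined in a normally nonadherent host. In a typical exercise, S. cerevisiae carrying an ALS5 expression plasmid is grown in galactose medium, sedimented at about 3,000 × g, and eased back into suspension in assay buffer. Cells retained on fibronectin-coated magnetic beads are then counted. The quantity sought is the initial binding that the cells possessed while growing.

That quantity is best measured on cells that have never entered a centrifuge. Mechanical force is thought to gather Als5p into strongly binding patches, and one round of sedimentation and resuspension can increase attachment about 1.7-fold. Omitting the vortexer does not prevent this.

The solution is to make the growth medium serve as the assay buffer. Include 50 mM MES at pH 5.5, estimate density from a separate sample, and slowly dispense 1 mL portions of lightly swirled culture. Supply one bead for every ten cells and shake at 170 rpm for a constant interval, no longer than ten minutes, because the assay eventually activates cells too. Count the cells retained after one gentle bead wash. An existing unbuffered culture can also be assayed directly once its pH has been checked.

Where another buffer is unavoidable, first perform the proposed exchange with the culture's own medium, which isolates handling from chemistry. It passes only if binding matches that of untouched cells, using triplicates from at least two cultures. Little is known about other strains, slower spins or recovery periods, so each requires this check.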